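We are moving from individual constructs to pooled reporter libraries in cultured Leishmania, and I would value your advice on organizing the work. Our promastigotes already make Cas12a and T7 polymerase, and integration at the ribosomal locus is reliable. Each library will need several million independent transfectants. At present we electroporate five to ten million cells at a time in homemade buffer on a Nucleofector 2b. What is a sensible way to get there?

Use a few densely loaded Lonza Basic Parasite Nucleofector kit cuvettes together with Cas12a cutting. Homemade Tb-BSF gives roughly 20-fold fewer transfectants per cell on identical settings, so repeating your routine would mean hundreds of pulses or more.

Each cuvette takes 10⁸ cells in 100 µL of kit reagent, plus 10 µg of donor and 10 µg of crRNA template in 20 µL. Apply X-001 once, and budget one cuvette per million transfectants. This yield is based on L. mexicana in a single laboratory, so measure yours by limiting dilution before scaling up.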